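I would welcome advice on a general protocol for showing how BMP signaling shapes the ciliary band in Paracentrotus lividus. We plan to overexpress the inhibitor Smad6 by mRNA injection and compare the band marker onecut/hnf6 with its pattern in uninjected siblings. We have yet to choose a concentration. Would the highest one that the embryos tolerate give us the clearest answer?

Choose the dose by which genes it spares. In this species, smad6 mRNA above roughly 220 µg/ml also silences targets of the ventral signal Nodal, putting onecut/hnf6 throughout the ectoderm. Below roughly 180 µg/ml, you get the dorsal expansion typical of BMP knockdown.

Start in the lower range, and stain injected embryos and siblings by in situ hybridization. Sample soon after swimming blastula for chordin, a direct Nodal target, from mesenchyme blastula for the dorsal marker msx, and at gastrula for onecut/hnf6. Accept the dose when msx is lost and chordin is normal. Chordin matters most, because msx disappears with either pathway blocked. If chordin drops, inject less.

The scientist writes back, "Is a low dose certain to work for us?"

No, because the minimum effective dose is not established, and you could undershoot. If both markers stay normal, check your mRNA or go up and stain again. If you cannot remove msx without weakening chordin, switch to a morpholino against the BMP receptor Alk3/6, which spares the ventral side in this urchin. Begin at 160 µg/ml and let those two stains set your dose.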